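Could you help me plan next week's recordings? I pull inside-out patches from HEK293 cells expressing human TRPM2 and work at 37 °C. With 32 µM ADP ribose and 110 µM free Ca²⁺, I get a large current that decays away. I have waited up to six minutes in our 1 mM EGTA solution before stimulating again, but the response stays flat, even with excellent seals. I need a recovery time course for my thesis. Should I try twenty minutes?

The usual move is to wait longer in EGTA, but that leaves about 1 nM free Ca²⁺ on the patch throughout. Because Ca²⁺ favors inactivation, the inactivated state must bind it more tightly, and in human TRPM2 even 1 nM appears sufficient to keep channels trapped.

Change the wash to 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, brought to pH 7.1 with NaOH. This should give low picomolar Ca²⁺. Leave out Mg²⁺, which occupies CDTA, and ADP ribose, which stabilizes the trapped state. Keep 10 µM dioctanoyl-PIP₂ and 200 µM AMP in every bath solution and 1 mM EGTA in the pipette.

Inactivate as before, then sample washes from ten seconds to several minutes with rapidly applied 1–2 s agonist pulses. Use few pulses, since recovered channels inactivate again unusually fast. Fit normalized peaks against cumulative wash time, excluding pulses, and report the time constant and plateau. Expect only partial recovery.

The human evidence is qualitative, so also give one patch equal washes in EGTA and then CDTA. A response only after CDTA supports trapping.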